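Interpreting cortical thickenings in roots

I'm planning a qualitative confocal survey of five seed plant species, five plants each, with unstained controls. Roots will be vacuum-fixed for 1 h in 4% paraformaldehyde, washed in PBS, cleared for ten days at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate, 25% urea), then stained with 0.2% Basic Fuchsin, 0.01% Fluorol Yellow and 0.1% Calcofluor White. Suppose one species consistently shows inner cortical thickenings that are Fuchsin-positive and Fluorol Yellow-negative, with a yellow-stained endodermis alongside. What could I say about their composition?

The informative detail is the yellow-stained endodermis beside the thickenings. It shows that, in the same root and after the same processing, suberin survived and Fluorol Yellow reached that depth and stained it.

That matters because ten days in deoxycholate and urea might seem long enough to strip a wall component and produce a false negative. However, ClearSee at room temperature mainly removes pigments, membrane lipids and other extractable material. Lignin is a cross-linked phenolic polymer and suberin an insoluble polyester, and removing them takes much harsher chemistry. To mislead you, clearing would have to remove suberin from the thickenings while sparing it in the neighboring cells, which is implausible. It is also not expected to create a consistent, localized Fuchsin-positive structure.

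Provided the signal clearly exceeds that in your unstained controls, you can say that the thickenings are lignified, with no detectable suberin. If they form bands on the radial and transverse walls of cortical cells just outside the endodermis, they fit the description of phi thickenings. Calcofluor will outline the surrounding cellulosic walls, although it may stain the thickenings weakly because lignin limits access to their cellulose.

This is a histochemical identification, so it does not give lignin content or monomer composition. A suitable description would be: "Inner cortical wall thickenings stained positively for lignin and showed no detectable suberin, while the adjacent endodermis was suberized."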